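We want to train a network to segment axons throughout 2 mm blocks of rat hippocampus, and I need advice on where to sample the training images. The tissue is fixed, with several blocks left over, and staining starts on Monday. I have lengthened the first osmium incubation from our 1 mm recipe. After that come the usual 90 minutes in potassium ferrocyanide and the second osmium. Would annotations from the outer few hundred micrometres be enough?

Settle your ferrocyanide duration first, then annotate at all depths. Ninety minutes can leave deep membranes too faint to segment, while prolonged soaking can strip surface osmium and eventually disintegrate tissue. Safe limits vary between labs, although 17–22 hours at room temperature with subsequent osmium can suit blocks like yours. Either adopt an entire protocol validated for that size, or try 1.5, 6, 12, 18 and 24 hours on fully osmicated leftovers, keeping later steps identical. Inspect periphery and centre by electron microscopy, and take the shortest bath that leaves both traceable.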